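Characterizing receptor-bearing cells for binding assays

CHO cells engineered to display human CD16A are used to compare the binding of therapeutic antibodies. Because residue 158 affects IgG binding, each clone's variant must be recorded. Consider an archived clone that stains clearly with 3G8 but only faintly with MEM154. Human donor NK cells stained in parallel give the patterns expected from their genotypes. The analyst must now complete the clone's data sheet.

These observations establish expression but leave the variant open. In NK-92 transfectants, 158V can coexist with clear 3G8 and faint MEM154 staining, probably because receptor density is far below that of primary NK cells. Other hosts may share this problem, and donor controls cannot exclude it. The analyst should sequence the clone's CD16A cDNA across residue 158, or obtain its verified construct sequence, and record that answer. Faint MEM154 supports F only when known V and F CHO clones, similarly cultured and with comparable 3G8 signals, separate reproducibly in the same assay.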